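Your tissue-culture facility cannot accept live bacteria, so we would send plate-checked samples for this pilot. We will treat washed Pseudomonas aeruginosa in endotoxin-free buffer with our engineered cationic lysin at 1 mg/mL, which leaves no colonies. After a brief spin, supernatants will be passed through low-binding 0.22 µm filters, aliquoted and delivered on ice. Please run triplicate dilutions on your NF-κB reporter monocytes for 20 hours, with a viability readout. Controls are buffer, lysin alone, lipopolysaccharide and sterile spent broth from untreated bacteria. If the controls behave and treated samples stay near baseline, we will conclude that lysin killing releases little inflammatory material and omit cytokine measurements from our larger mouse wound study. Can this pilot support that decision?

For a quiet reporter to justify dropping cytokines, I need the bacteria to be dead, the monocytes to be responsive, and the sample to contain what a wound would encounter. Plating addresses the first. Lipopolysaccharide, spent broth and the viability readout cover the second. The third rests on treating filtered supernatant as everything that killing leaves behind.

No colonies doesn't mean the cells have dissolved. A lysin can leave carcasses and large envelope fragments, which hold most of the lipopolysaccharide and lipoprotein. This one is also cationic and present at 1 mg/mL, so I would expect it to bind anionic lipopolysaccharide and membrane debris, and possibly aggregate them. The spin and the 0.22 µm filter would then remove much of the inflammatory material. Low-binding membranes reduce adsorption, but they still retain particles. In a wound, that debris stays where phagocytes can ingest and process it.

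Would any control reveal the loss? Purified lipopolysaccharide and spent broth never meet the lysin, so both could respond strongly regardless. Lysin alone shows only whether the protein stimulates or harms the cells. Residual lysin could also mask soluble endotoxin without any control noticing. Every control could therefore behave while the treated sample reads falsely reassuring.

I could spike in lipopolysaccharide before the spin to test for loss or masking, but good recovery would still say nothing about the discarded carcasses. Unfiltered, plate-checked material would be more informative, yet masking in culture might not last in a protease-rich wound.

A baseline result would show only that the filtrate has little NF-κB-stimulating activity, so this pilot cannot support the omission. I would keep the cytokine measurements in the mouse wound study.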